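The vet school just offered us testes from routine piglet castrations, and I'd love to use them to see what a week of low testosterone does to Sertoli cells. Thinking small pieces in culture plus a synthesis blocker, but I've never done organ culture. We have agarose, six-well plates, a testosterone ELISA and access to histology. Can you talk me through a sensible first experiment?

I'd grow fragments on agarose stands for seven days, comparing vehicle, blocker, and blocker plus testosterone. Use three or four piglets, each contributing to every group, since the animal is your replicate.

1. The day before, pour sterile 1.5% agarose about 5 mm deep, cut 10 mm squares and soak them overnight in their treatment medium. Use DMEM/F12 with 10% KnockOut Serum Replacement and penicillin/streptomycin.

2. Transport the testes in cold buffer with antibiotics and start within a few hours. Rinse briefly in 70% ethanol, wash, remove the tunica and cut 1 mm pieces, as larger ones die centrally. Fix some as your baseline.

3. Put three pieces on each stand, with duplicate wells per treatment. Add medium halfway up the agarose, leaving the tissue exposed to air. Culture at 34 to 35°C in 5% CO2.

4. Try abiraterone at 1 and 10 µM, each with and without 1 µM testosterone, keeping DMSO at 0.1% throughout. Ketoconazole at similar doses is a cheaper but less selective alternative.

5. Change and freeze the medium on days 1, 3, 5 and 7. Aim for at least 80% suppression from day 3, as the first collection contains stored hormone. Run tissue-free medium with and without drug in the ELISA to catch background or cross-reactivity.

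6. Fix overnight in formalin. Check H&E sections first, then stain for SOX9 with Ki67 for Sertoli number and proliferation, and cleaved caspase-3 for death. Score blind, avoiding necrotic centres.

Call the first run a success if the cords stay intact and testosterone falls. If control testosterone fades, try about 0.1 IU/mL hCG next time. Stimulation can mask a partial ketoconazole block in human fetal testis, though this varies between labs and may not apply to piglets. Compare vehicle and blocker with and without hCG, and add it to all groups only if suppression holds. If the centres die, cut smaller and lower the medium.

Piglet testes also make plenty of estrogen, which restrains Sertoli proliferation and will fall with either blocker. If testosterone rescues an effect, follow up with DHT, which cannot be aromatised, to see whether it is androgenic.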